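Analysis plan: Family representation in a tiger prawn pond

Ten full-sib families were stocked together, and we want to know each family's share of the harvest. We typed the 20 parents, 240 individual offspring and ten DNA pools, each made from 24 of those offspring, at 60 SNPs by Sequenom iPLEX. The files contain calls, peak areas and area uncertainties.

Each peak's uncertainty will first be subtracted from its area, giving x for allele A and y for B. Absent alleles often register small areas, which spread homozygotes inward in raw ratios. Subtraction can remove much of that spread with little effect on heterozygotes.

Assays with x + y under about 3 will be missing. After zeroing remaining negatives, we will compute p = atan2(y, x)/(π/2) in radians.

At each SNP, the mean p of called AA, AB and BB prawns will represent frequencies 0, 0.5 and 1. Pools will be interpolated linearly between these anchors and clamped beyond them. All three are needed: if BB prawns average 0.8, a pure BB pool would appear mixed even with perfectly balanced heterozygotes.

We will regress pool frequencies on parental mean frequencies by nonnegative least squares, weighting SNPs by the squared Welch t-statistic between the bracketing clusters. Shares will be rescaled to total one and reported as rough.

Because subtraction's benefit to final accuracy is untested, we will compare clusters both ways and check pools against their members, particularly for lost rare alleles.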